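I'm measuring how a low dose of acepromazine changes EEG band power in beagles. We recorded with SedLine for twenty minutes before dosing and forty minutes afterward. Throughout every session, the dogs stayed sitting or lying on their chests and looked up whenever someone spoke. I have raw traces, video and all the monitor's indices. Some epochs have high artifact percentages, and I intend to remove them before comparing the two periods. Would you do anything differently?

Your plan is sound. I would hesitate only if the dogs had been anesthetized deeply enough for burst suppression. In that state, SedLine can count nearly flat EEG as artifact even though nothing is moving, and deleting it throws away the strongest drug effect. Dogs that hold themselves upright and look toward a voice are far from that state, so you can treat these flags as ordinary contamination.

Choose your artifact cutoff before looking at band power, and use it for both periods. Remove the epochs above it, then skim the remaining traces and video for head shakes, panting or loose leads that escaped detection. Muscle activity particularly inflates the faster bands, so keeping it could make a dog that merely fidgets less appear to have altered brain activity.

Next, calculate band power in the clean epochs and summarize it for each beagle before and after dosing. Analyze those paired differences. Report the usable time in each period as well, since the baseline may lose more to movement.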